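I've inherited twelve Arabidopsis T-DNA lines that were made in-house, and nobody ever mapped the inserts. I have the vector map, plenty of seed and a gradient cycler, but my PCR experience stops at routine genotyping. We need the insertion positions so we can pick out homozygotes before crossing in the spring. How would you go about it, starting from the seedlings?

I'd use hiTAIL-PCR, which needs only ordinary reagents and your cycler. Take the degenerate primers and programmes exactly from Liu and Chen (2007).

- Extract DNA from about ten pooled two-week-old seedlings per line, plus wild type, and confirm the T-DNA by PCR.
- Design three nested primers facing out of the left border, adding the protocol's tail to the second. Keep the last about 100 bp inside, since borders are often truncated.
- Run the three rounds, starting with 20 to 50 ng DNA. Sequence bands that are absent from wild type and shrink as expected between the last two rounds.
- Find reads that run from T-DNA into plant sequence and BLAST them at TAIR. If you get only vector, try the right border.
- Design genomic primers about 500 bp either side. Homozygotes give the border junction band but no wild-type band.

Lines often carry multiple inserts, so score about 100 seeds from a hemizygous plant on selection. Roughly 3:1 resistance suggests one locus. Sow now to leave time for another generation.

If you can afford it, or some lines resist two attempts, paired-end genome sequencing at 20 to 30 times coverage saves bench work and also reveals extra inserts.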